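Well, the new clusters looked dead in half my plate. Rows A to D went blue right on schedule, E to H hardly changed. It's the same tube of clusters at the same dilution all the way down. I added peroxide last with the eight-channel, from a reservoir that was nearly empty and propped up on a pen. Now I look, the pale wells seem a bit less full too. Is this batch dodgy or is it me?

It's almost certainly the peroxide addition, and your batch is fine. The same tube worked in rows A to D, so the clusters are active. With the reservoir nearly empty and tilted, the liquid would have pooled at one end, leaving the tips for E to H drawing mostly air. That explains both the missing color and the lower volume.

If you still have the plate, add the normal dose of peroxide to a few pale wells with a single-channel pipette. They should turn blue over the usual time, which settles it. Treat that as a yes or no check, since the timing and peroxide concentration are now off. Rows A to D are usable if their volumes look right and the replicates agree, but look closely at D, which was nearest to running dry.

The other possibility is that those four tips weren't seated properly or the channels leak, which can happen if you rock the pipette when loading tips. Press on fresh ones evenly, draw water from a full, level reservoir, and check that all eight fill equally and hold for ten seconds or so without dripping. If the same four come up short, borrow another pipette and get yours serviced. If extra peroxide doesn't rescue the wells, they probably missed the TMB or clusters instead, so repeat one full column with fresh additions.

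For the rerun, keep the reservoir flat and make up enough fresh peroxide to leave 1 to 2 mL spare. Pre-wet the tips and glance across all eight before each dispense. When a reagent really is scarce, divide it into an eight-tube PCR strip so each tip has its own supply. It also helps to run your positive control down a whole column, because a pipetting fault will then show up in the same rows of the control.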